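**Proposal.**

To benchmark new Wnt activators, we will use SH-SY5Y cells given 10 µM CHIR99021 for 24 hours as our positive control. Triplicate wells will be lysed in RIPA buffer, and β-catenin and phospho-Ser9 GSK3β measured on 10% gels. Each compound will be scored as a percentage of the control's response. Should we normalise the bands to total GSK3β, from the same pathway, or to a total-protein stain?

**Review.** The first option takes its divisor from inside the process being perturbed. Division only corrects for sample quantity if the divisor tracks that quantity as assumed; otherwise it writes a pattern of its own into the data. RNA sequencing suffers from this when one scaling factor is applied to genes that don't grow in proportion to total reads, producing correlations with no biological basis.

Here, a drop in GSK3β would inflate both readouts in your positive control. A new compound that raised β-catenin equally, but left GSK3β abundance alone, would score as weaker and might be abandoned.

That drop is to be expected: this CHIR99021 treatment depletes total GSK3β in SH-SY5Y cells in addition to inhibiting it. It can lift phospho-Ser9/total even when phosphoprotein is unchanged. Please use the stain. Normalise β-catenin, phospho-Ser9 and total GSK3β to it separately, and express each relative to matched vehicle. Score compounds on β-catenin, keep the two GSK3β measurements as descriptive results, and state that a control with reduced total GSK3β remains valid when loading is steady and β-catenin rises.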